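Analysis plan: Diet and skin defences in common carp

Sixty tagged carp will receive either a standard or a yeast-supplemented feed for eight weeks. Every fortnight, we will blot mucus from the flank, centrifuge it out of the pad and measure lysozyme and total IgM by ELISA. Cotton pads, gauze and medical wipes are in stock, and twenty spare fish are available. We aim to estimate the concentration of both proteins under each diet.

Most people would simply use one pad throughout, but a material can release one protein and retain another, consistently understating it or hiding weak samples. We will therefore choose separately for each protein. Scraped mucus from each spare fish will be split equally among centrifugal filters holding each material and a control filter without absorbent. After spinning and assaying these together, we will calculate percentage recovery as 100 × absorbent concentration / control concentration. Each protein will be assigned a material with high, consistent recovery across weak and strong samples. One material will serve both only if it passes for both.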